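A pellet of bacteria, rolling gently in a tube, slowly sheds cells into the liquid. Certain surface proteins delay that shedding, yet do nothing in the standard test of stickiness, which watches cells settle. Settling asks more of them, since they must find one another while afloat and form sinking clumps.

Chemists meet a related blind spot when they use magnetic resonance to see which links of a sugar chain contact a protein. Touching isn't enough to register. A link must also place a suitable, distinguishable hydrogen atom nearby, so an indispensable one can appear idle.

Each test attaches a condition to detection, and real cases that fail the condition drop out of view. The habit of looking for such conditions travels well.

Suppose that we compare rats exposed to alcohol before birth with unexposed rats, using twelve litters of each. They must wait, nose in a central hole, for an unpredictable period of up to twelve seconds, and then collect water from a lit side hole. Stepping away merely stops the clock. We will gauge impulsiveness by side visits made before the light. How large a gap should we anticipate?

Here too there is a condition: an impulse counts only if it survives to completion. Those that don't are lost, like cohesion without clumping or contact without a readable hydrogen. A rat that jerks out of the hole and ducks back has failed to wait, but never reaches the detector being scored. The gap may well look modest enough to dismiss, even with a real impairment.

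No second assay is needed in this case, because the central sensor captures the missing behaviour. Treat those withdrawals and returns as a headline measure together with early side visits. In this task they happen about two to seven times as often. Filter out sensor flicker sparingly, using video to avoid erasing real movements, and calculate both rates per trial. Decide beforehand what counts as a long wait, say over four seconds, and compare those trials separately, because a hidden difference is likeliest to show there.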